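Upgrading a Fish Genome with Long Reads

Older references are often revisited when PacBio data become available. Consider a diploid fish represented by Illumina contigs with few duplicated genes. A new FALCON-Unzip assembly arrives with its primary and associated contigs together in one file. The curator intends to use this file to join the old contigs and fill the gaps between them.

The combined file represents many loci twice. A scaffolder that copies or repeats sequence can transfer this redundancy to clean contigs, falsely duplicating many BUSCOs, although the extent depends on the pipeline.

Use only the primary contigs from one fish. These form a pseudo-haplotype, which may itself hold leftover alleles. Screen it for duplicated BUSCOs, coverage at half the expected level, and length exceeding the same fish's k-mer estimate. Remove any indicated allelic copies with Purge Haplotigs and screen again. After scaffolding, confirm that duplication has stayed low.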